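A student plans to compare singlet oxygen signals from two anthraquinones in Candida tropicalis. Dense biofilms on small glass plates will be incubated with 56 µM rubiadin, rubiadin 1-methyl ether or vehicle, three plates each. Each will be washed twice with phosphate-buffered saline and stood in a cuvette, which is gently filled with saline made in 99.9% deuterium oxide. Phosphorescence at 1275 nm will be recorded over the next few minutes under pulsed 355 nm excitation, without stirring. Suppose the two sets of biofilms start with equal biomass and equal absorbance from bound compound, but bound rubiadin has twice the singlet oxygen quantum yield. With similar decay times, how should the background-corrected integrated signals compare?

The integrated signal scales with light absorbed, quantum yield, radiative rate and singlet oxygen lifetime. You have matched absorbance and lifetime, and the radiative rate should be similar in similar surroundings.

Heavy water could conceivably stress or detach the biofilm, but it mainly slows growth over hours, and you are measuring washed, adherent cells for minutes. To erase a twofold difference, one set would have to lose half its bound compound relative to the other. That is unlikely with identical, gentle filling.

Oxygen supply is a closer question without stirring. Air-saturated saline holds roughly 0.25 mM, and oxygen crosses a 50–100 µm film in seconds. Washed cells without glucose might consume roughly 0.01 mM per second within the film, so some depletion over minutes is plausible, and strong excitation would add to it. However, equal biomass means similar respiration, and long-lived triplets are still captured efficiently well below air saturation. Substantially compressing the ratio would need severe depletion, which would show as a slower signal rise and fading across successive acquisitions.

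You should expect rubiadin to give about twice the background-corrected integrated signal of its methyl ether. Keep the pulse energy modest, and compare early and late traces before pooling them.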